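Dear student,

A hasty reader takes every fluorescent spot gained under an autophagy blocker as evidence of cellular recycling. But long exposures can change the count even in cells that cannot recycle this way, possibly because the drug upsets other processes. Any extra spots inflate the estimate.

Similarly, neuroscientists size up a calcium channel by blocking it and subtracting. T-type channel blockers also shrink the voltage spike that opens other channels, so the T-type share is probably overstated. In both cases, a difference named after one target can contain another contribution.

Now to your plan.

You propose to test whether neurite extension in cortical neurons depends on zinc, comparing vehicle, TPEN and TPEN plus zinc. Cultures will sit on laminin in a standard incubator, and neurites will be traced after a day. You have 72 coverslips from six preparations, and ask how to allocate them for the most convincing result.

Your subtraction has the same weakness, and replication only makes a mixed effect more precise. TPEN is your blocker, and copper corresponds to the other channels. If neurites need copper, you will overestimate their dependence on zinc.

Incubator oxygen lets TPEN remove even tightly held Cu(I) and retain it as Cu(II). Added zinc also prevents this, so rescue is expected for either metal. Give each preparation three coverslips apiece of vehicle, TPEN, PSP-2 and PSP-2 loaded with equimolar Cu(I), and count preparations as your replicates. PSP-2 enters cells and selectively binds Cu(I). Titrate all treatments for viability first, starting TPEN below 1 µM, and confirm copper loss in sister cultures. If only the unloaded PSP-2 reproduces TPEN's effect, copper is implicated and you cannot credit zinc.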